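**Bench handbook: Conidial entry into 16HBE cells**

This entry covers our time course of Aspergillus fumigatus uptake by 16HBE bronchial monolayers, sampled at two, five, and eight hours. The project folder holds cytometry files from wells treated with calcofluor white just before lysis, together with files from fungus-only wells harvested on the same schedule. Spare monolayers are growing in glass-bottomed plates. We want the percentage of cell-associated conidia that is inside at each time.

External conidia can stain poorly with calcofluor after a few hours beside epithelial cells. Fungus-only wells do not reproduce this, so gates drawn from them can greatly exaggerate entry. Use the glass-bottomed plates to determine position directly.

1. Stain conidia before adding them, with serum held constant, so that labeling is independent of coculture.
2. Fix at each harvest and apply 5 µg/mL fluorescent wheat germ agglutinin for 30 minutes to reveal cell boundaries.
3. Take confocal z-stacks from top to bottom, because single planes confuse resting conidia with engulfed ones.
4. Accept only conidia fully enclosed in orthogonal views, because brightness cannot establish location.
5. Score 100–200 cell-associated conidia per well in triplicate wells across three independent experiments to capture variation.
6. Compute 100 × internal / (internal + surface-bound), since washed-off conidia go uncounted.
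7. Run macrophages to confirm that you can detect uptake. Expect about 70% or more within an hour.

The staining error is poorly characterized across cell lines. Trust our cytometry only if it resolves separate populations and matches parallel stacks, including before appreciable entry.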